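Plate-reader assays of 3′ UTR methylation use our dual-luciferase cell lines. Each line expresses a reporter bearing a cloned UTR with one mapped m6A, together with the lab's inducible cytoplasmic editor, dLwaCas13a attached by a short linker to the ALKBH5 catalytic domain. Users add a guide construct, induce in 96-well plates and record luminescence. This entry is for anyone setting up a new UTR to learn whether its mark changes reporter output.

Newcomers usually pick a guide next to the mark to keep it unpaired for ALKBH5. With our editor, a guide even 3 nt clear of the site may leave methylation untouched, making flat luminescence meaningless.

1. Choose a unique 28-nt window containing the methylated adenosine, normally −14 to +13, and clone its reverse complement. Covering the base is what permits editing, whatever spacing other Cas13 fusions tolerate.

2. Prepare one or two shifted windows that also cover it, because the best placement is unknown.

3. Add a flanking guide as a likely negative. Support for the cutoff is limited, and this tests it on your UTR.

4. Induce for about 24 hours and confirm editing by SELECT qPCR, since light output does not measure methylation. Calculate 2^(−ΔΔCt), normalised to an unmethylated reporter position and uninduced wells. Keep the guide giving the most product, which indicates the least methylation.

5. Include non-targeting wells and the same guide with the inactive H204A fusion, because binding alone may block readers.

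6. Retile covering and flanking guides if the Cas13, linker or enzyme changes, because reach depends on the construct.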